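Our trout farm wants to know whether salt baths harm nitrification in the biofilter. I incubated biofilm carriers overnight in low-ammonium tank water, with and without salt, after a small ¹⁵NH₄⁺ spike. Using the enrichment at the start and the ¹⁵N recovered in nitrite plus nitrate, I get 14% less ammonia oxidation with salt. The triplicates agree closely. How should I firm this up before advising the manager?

First find out whether salt changed the labeling of the ammonium. Biofilms release unlabeled ammonium as they decompose organic matter. If salt increases that release, the same oxidation yields less labeled product, which could explain all 14%. Your triplicates would still agree, since each would carry the same error.

Repeat the incubation, measuring ammonium's ¹⁵N fraction and the labeled product at zero and three later times. For each treatment, calculate:

Rate = ¹⁵N accumulation rate in nitrite plus nitrate / time-averaged ammonium ¹⁵N fraction.

If you cannot analyze ammonium isotopes, run companion jars with ¹⁵NO₂⁻ and unlabeled ammonium, keeping total ammonium and nitrite additions equal across all jars. With f as nitrite's mean ¹⁵N fraction, nitrite oxidation is N = Δ[¹⁵NO₃⁻]/(f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N. Verify that label lost from nitrite reaches nitrate, because denitrification within the biofilm would invalidate this balance.

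Tell the manager that salt slows oxidation only if the decrease persists under one of these checks.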